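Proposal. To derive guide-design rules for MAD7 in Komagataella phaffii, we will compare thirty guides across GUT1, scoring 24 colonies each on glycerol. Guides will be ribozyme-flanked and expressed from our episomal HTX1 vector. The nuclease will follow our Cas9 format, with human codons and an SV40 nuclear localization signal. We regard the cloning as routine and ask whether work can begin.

Review. Every measurement relies on one cassette whose format was proved with a different enzyme. Such formats can fail on transfer, and a weak shared component pushes all the candidates towards zero, hiding their differences.

Here SV40 usually leaves MAD7 nearly ineffective, however well it serves Cas9. Most guides would probably score zero to three colonies, and the resulting rules would largely describe sampling noise.

I recommend rebuilding first. Replace SV40 with the K. phaffii Set7 signal, in frame at the C terminus. Its advantage is unexplained and depends on the coding sequence, with human-codon genes giving about 20–90% editing. Order an exact copy of a version validated with Set7, without reoptimization. Pilot it with a proven GUT1 guide, scoring 40–70 colonies and sequencing several, then hold that gene and signal constant across all thirty guides.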